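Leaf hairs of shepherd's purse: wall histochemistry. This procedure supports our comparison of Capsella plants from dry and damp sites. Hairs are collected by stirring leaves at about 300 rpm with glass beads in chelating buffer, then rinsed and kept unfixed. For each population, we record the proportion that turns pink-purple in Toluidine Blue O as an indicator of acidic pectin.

1. Keep stirring speed and duration constant, because rougher release can speed dye uptake and imitate a population difference.
2. Combine 20 µL of suspension with 20 µL of 0.02% (w/v) aqueous dye. Cap the tube to prevent evaporation and keep it dark at room temperature.
3. Plan on about an hour. In Arabidopsis, vortexed hairs colour within 5 minutes, but stirred hairs mostly remain pale at that stage and are stained by an hour, probably because intact cells admit dye slowly. A brief stain can therefore miss most positives.
4. Establish the time for Capsella, since Arabidopsis timings may not transfer. Examine contrasting populations at 5, 30, 60 and 120 minutes and choose one time at which all have reached a plateau. Include vortexed Arabidopsis hairs to show that the dye works.
5. Mount in water and score whole hairs as pink-purple, blue-green, mixed or faint/unstained. Divide by the full count, since omitting pale hairs may select for damage.
6. If many stay pale, stain longer before reporting low pectin. Ruthenium Red provides an independent check.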